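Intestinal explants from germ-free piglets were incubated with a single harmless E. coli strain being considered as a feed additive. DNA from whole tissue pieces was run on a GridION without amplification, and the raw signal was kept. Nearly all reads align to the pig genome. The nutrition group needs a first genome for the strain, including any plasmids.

Dam methylates an adenine roughly every 256 bases in E. coli, whereas pigs have no Dam. A 5,000-base bacterial read thus carries about twenty marks, detectable without a reference, while an unaligned pig repeat carries essentially none. Alignment leaves both together, inviting bogus plasmids and tangled contigs, but counting marks separates them.

It follows that you should call 6-methyladenine, ignore Dam sites with probabilities from 0.2 to 0.8, and assemble unaligned reads with at least three remaining sites, half or more methylated. This boundary is untested, so verify that pig-aligned reads almost never cross it.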